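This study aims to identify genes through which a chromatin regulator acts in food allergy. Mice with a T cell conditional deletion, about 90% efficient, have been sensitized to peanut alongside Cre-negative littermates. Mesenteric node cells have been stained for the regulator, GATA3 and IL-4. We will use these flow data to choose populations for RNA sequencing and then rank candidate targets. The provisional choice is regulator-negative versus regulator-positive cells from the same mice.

**Reference check.** We will first compare regulator-positive cells with littermate cells. A small intact population can stall when the deleted majority provides little IL-4. Sequencing would then contrast two undifferentiated populations and could miss the regulator's Th2 targets. We will keep the provisional design only if intact cells respond normally or clearly outperform deleted cells.

**Deciding comparison.** Otherwise, irradiated CD45.1 mice will receive CD45.1/CD45.2 control and CD45.2 mutant marrow in equal parts, at least eight weeks before sensitization. With mutant share m and deletion efficiency d, the expected intact fraction is 1 − md, or 55%. We will compare GATA3+ IL-4+ frequencies in control donor and regulator-negative mutant CD4 cells, paired by mouse and excluding host cells.

**Decision rules.** Sequencing will proceed on these populations if control cells respond robustly, judged against control-only chimeras, while mutant cells remain impaired. If both respond normally, we will treat the original defect as probably environmental. If both respond weakly, we will reduce m and repeat.

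**Uncertainty.** Evidence for this masking is limited, and IL-4 shortage is inferred. We will genotype sorted regulator-positive cells to check that they are truly intact.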